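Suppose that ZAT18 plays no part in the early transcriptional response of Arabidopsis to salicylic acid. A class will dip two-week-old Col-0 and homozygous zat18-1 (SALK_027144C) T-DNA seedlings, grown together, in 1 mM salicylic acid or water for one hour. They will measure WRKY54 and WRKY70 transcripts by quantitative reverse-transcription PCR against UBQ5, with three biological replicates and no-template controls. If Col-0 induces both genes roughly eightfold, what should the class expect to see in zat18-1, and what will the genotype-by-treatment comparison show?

The class should see roughly eightfold induction of both WRKY54 and WRKY70 in zat18-1, just as in Col-0. The comparison should show a strong treatment effect and no genotype-by-treatment interaction beyond sampling variation.

Salicylic acid induces these genes rapidly, largely through NPR1 and TGA transcription factors. If ZAT18 contributes nothing to that early response, disrupting it leaves the induction intact. With efficient amplification, an eightfold rise means that each target's threshold cycle falls by about three cycles relative to UBQ5. Both genotypes should therefore give a ΔΔCt near −3, and the difference between their ΔΔCt values, which is the interaction, should be near zero. The analysis should be performed on ΔCt values, since these are already on a logarithmic scale.

Dipping can itself disturb stress-responsive genes, but the water controls receive the same handling, and both genotypes are grown and treated together. That disturbance is shared and gives no reason to expect a difference between their responses to salicylic acid.

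With three biological replicates, the estimates will not match exactly. Sevenfold induction in one genotype and ninefold in the other, for example, differ by less than 0.4 cycles, which is ordinary scatter for this assay. On a plot of log expression against treatment, the two genotypes should give approximately parallel lines, each rising by about three log2 units.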